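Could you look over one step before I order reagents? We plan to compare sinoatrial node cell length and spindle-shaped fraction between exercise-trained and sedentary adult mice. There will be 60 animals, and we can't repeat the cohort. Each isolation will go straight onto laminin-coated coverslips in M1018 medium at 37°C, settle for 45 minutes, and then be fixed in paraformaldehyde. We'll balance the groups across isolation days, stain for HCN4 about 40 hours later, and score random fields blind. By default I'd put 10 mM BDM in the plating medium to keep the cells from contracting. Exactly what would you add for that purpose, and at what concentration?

Let's start with how long the inhibitor has to work. Our cells are alive on the coverslip for only 45 minutes. The 40 hours before staining come after fixation, so concerns about BDM and survival over days in culture don't apply.

Next we ask whether 10 mM does enough. What would really distort length and shape is irreversible hypercontracture, which can turn a spindle into a ball. BDM acts quickly, and 10 mM is a standard concentration for protecting adult mouse myocytes during plating. It may not abolish every twitch, but a weakened twitch shortens a nodal cell only slightly and briefly. We will be comparing largely relaxed cells, fixed the same way in both groups.

BDM also affects ion channels, calcium handling and phosphorylation, which would matter if we were recording firing rates. To bias our measurements, though, it would have to remodel the cells or remove enough HCN4 to change which ones we recognize. Those changes generally take many hours to days, so 45 minutes offers little opportunity beside weeks of training. Variation in digestion is likely to affect shape much more, and we have already balanced the groups across isolation days and blinded the scoring.

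We could use blebbistatin, which is more potent and selective, but its advantages count mainly in prolonged culture or physiological recording. It also brings light sensitivity, poor solubility and fluorescence, and with a cohort we can't repeat, we have no reason to take those on for so little gain.

Over this short exposure, BDM poses little risk to the comparison. We order it and use 10 mM in the M1018 plating medium, as planned.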